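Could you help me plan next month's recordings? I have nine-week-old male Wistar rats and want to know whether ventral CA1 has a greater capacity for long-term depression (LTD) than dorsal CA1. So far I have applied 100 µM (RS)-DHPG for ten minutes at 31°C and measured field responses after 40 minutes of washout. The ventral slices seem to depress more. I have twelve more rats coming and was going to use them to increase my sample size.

LTD at 100 µM is only about half-maximal, with EC50 values near 120 µM dorsally and 70 µM ventrally. Your difference could therefore reflect sensitivity, capacity or both, however many replicates you add.

Give separate slices vehicle, 10, 30, 100, 300 or 1,000 µM, adding 3 mM dorsally. Fit LTD = maximum × C^h / (EC50^h + C^h), with concentration C and free slope h, then compare maxima and EC50 values separately. Expect dorsal LTD to level off around 1 mM. The evidence is thin, so claim each maximum only if the top two concentrations agree and the fitted plateau is tight.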